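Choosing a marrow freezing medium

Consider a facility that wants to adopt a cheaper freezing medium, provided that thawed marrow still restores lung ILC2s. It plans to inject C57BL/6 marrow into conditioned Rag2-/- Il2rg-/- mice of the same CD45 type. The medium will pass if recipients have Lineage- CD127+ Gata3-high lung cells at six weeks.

This criterion could pass dead marrow. Some Rag2-/- Il2rg-/- stocks have a few lung cells of that description before any treatment, although these express neither ST2 nor CD25. Experience varies among laboratories, so each facility should stain its own uninjected, equally conditioned animals beside a wild-type lung.

Where host cells appear and lack both markers, counting only ST2+ CD25+ cells within the gate is a reasonable measure of mature donor ILC2s. The facility should approve the medium only if recipient counts clearly exceed those of uninjected animals gated the same way.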